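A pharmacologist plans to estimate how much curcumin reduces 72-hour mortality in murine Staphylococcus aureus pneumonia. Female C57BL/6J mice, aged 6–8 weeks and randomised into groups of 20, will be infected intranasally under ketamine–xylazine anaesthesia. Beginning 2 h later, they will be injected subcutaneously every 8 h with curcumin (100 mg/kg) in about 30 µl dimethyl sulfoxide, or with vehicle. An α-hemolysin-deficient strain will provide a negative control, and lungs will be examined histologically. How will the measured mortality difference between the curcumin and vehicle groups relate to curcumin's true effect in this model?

My first question is whether the solvent could be killing mice. Thirty microlitres of DMSO in a mouse of about 20 g is roughly 1.6 g/kg per injection, or 5 g/kg daily. That can irritate skin and affect inflammation, but each dose is several-fold below acutely lethal levels. More importantly, both groups receive it on the same schedule, so it cannot selectively burden the controls. To distort the comparison badly, it would have to push mortality towards a ceiling or interact strongly with curcumin, for example by causing injury that curcumin then reverses. I think either is unlikely over three days, when pneumonia should be the dominant cause of death.

I also wonder about delivery. About 2 mg in 30 µl is a concentrated solution, and some curcumin will precipitate as tissue fluid dilutes it. Slow absorption and rapid metabolism could make the benefit small, but that would be part of this regimen's true effect and would not be a measurement error.

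I therefore expect vehicle mortality minus curcumin mortality to be a fair estimate of the true effect of this regimen, started two hours after infection, with no substantial systematic inflation or masking. With 20 mice per group, the 95% interval could be roughly ±30 percentage points, so only a large benefit will be clear. The α-hemolysin-deficient strain and histology will help characterise the disease, although they will not by themselves prove that any protection works through the toxin.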